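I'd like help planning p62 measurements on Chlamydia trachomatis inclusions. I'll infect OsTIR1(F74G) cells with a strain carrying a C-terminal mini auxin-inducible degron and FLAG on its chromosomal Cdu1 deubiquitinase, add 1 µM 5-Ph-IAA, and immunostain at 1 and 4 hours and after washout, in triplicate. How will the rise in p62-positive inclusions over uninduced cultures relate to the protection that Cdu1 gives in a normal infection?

I start with the baseline, because the rise only represents normal protection if tagged Cdu1 works before induction. Could the tag disable it? Cdu1 is anchored in the inclusion membrane near its N terminus, with its catalytic domain facing the host cytosol. A small C-terminal addition leaves the anchor alone and need not obstruct the active site. Chromosomal expression should keep its abundance near normal, and OsTIR1(F74G) causes little degradation without ligand. To hide the effect, the tag would have to remove much of the protection, and I see no particular reason to expect that. Staining the untagged parent alongside would confirm that the baselines match.

Next I wonder about the degradation itself, since it puts ubiquitin on a protein at the inclusion surface, and p62 binds ubiquitin. To account for the result, those chains would have to persist in sufficient quantity to make whole inclusions score positive. Degron substrates are usually removed quickly, and p62 favours clustered, persistent ubiquitin, so I would expect at most a transient contribution, mainly at 1 hour. A signal that persists or grows at 4 hours, once FLAG has gone, fits loss of protection much better.

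Timing also matters, because Cdu1 must disappear before ubiquitin and p62 can accumulate on other targets. The 1-hour value will probably understate the full effect, and even 4 hours may fall short of a permanent knockout.

I therefore expect the rise over uninduced cultures to be a fair, possibly conservative, measure of how much Cdu1 normally keeps p62 off the inclusion at that stage of infection. I would use 4 hours as the main comparison, verify FLAG loss, and match infection age across the samples. After washout, p62 should decline with a lag as new Cdu1 arrives. This measures protection from p62 recruitment, which need not translate into a difference in bacterial survival.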